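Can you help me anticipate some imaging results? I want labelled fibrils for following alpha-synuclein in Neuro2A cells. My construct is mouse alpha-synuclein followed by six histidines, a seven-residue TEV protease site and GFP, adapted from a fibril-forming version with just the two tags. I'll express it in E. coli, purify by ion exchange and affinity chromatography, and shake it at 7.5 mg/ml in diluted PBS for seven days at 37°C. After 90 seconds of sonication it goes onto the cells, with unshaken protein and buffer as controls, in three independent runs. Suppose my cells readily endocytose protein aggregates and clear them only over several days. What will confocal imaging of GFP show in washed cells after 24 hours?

The added TEV site could matter if it prevented assembly, but these seven residues lie beyond the flexible C-terminus, well outside the fibril core, in a fusion that already tolerates GFP. Fibrils should still form, and their ability to seed does not determine whether you can see them taken up. Sonication will produce fragments suitable for endocytosis, and 24 hours is short relative to clearance in your cells.

Expect distinct green puncta within fibril-treated cells, mostly in endosomal and lysosomal compartments and often near the nucleus, with some patches remaining on the surface. Unshaken protein should give a much weaker signal, and buffer should give only autofluorescence.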